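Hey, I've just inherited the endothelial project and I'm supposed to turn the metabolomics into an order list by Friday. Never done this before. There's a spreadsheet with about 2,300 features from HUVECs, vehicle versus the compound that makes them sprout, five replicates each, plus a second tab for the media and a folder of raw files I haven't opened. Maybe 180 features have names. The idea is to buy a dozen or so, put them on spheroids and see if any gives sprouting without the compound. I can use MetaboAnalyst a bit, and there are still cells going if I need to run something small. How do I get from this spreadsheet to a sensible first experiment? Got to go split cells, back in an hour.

Build Friday's list from the 180 named features, and treat it as a first screen. The unknowns can wait. First ask whoever ran the samples which names were confirmed with standards, when the cells were harvested, and whether the values are already normalized. Names based on mass alone are too shaky to order from.

In MetaboAnalyst, analyze cells and media separately. Remove features near blank levels, normalize the cell data by median if needed, log transform, and check the PCA for bad samples. Look at features found only in treated samples before filtering, since they could be either good hits or the compound itself. Then shortlist at about 1.5-fold in either direction and FDR below 0.1. If little passes, rank by effect size and consistency across replicates.

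Favor metabolites that have a solid identification and can plausibly act from outside the cell. Keep a few slots for those that fall in cells. Many are just being consumed or made more slowly, but one could be an exported signal. Ask the facility to integrate your shortlist in the raw media files with no intensity threshold, since dilute compounds can be missing from the spreadsheet. Promote any that rise there, but don't require a change in both cells and media. Take no more than two or three per pathway, and skip most phosphorylated intermediates and CoAs, which enter cells poorly. Have the facility check the peaks and fragmentation spectra for your top twenty, then order the best twelve.

Use your growing cells this week to confirm that the compound works in your hands and to find a dose giving weak sprouting. If a related compound reaches the same target without causing sprouting, run it beside vehicle and yours, have the shortlist measured in cells and media, and put changes unique to your compound first. That's worth a short delay in ordering, since many drug responses have nothing to do with the phenotype.

For the screen, try 1, 10 and 100 micromolar, going lower for signaling lipids and into millimolar for abundant nutrients, with pH matched. Include vehicle, the compound and VEGF at 25 ng/mL. Measure cumulative sprout length at 24 hours, blinded, on at least ten spheroids per condition, and repeat hits in three independent experiments.

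If nothing works alone, try a mixture, then each with the weak compound dose. For those that fell, also see whether adding them back blocks the compound. After that, test whether conditioned medium transfers sprouting, controlling for compound carryover, before buying more.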